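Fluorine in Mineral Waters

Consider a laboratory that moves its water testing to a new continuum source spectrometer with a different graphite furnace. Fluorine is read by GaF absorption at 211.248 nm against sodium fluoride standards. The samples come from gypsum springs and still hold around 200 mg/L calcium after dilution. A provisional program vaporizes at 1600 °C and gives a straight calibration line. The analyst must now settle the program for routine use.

A straight calibration says nothing about the matrix. Calcium that is harmless near 1300 °C can remove roughly a fifth of the signal at 1600 °C, probably because it atomizes and captures fluorine as CaF. Any phosphate also adds more overlapping absorption with heat. Using excess gallium and modifiers, scan vaporization from 1000 to 1600 °C with a standard and a sample, and work just above the signal maximum, typically at 1300 °C. The size of these effects rests on limited evidence, so verify recovery on the new furnace with and without added calcium.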